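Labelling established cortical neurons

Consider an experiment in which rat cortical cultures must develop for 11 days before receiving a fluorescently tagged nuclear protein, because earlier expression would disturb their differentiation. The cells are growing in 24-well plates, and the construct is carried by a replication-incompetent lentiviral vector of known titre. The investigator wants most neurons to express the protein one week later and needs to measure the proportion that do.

Maturing neurons surround themselves with a matrix rich in hyaluronan, whose pores can be narrower than a lentiviral particle. This appears to restrict access, so simply adding vector leaves some transducible neurons unlabelled. Polybrene is a poor remedy because it is toxic to neurons. Digesting the matrix during exposure to the vector can instead gain roughly ten to twenty percentage points of coverage.

1. On the day of use, prepare bovine testicular hyaluronidase at 90 U/mL in complete medium. The mass in milligrams equals the units required divided by the lot's activity in U/mg. Thus, 10 mL requires 900 U, or 1.2 mg of a 750 U/mg powder.
2. For a final volume of 450 µL, leave each well with 300 µL of conditioned medium minus the vector volume.
3. Add 150 µL of warmed enzyme, then the vector, and rock gently. The final concentration is 30 U/mL. Neither preincubation nor washing is necessary.
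4. Leave enzyme and vector together for at least 48 hours. Afterwards, replace one-third of the medium twice weekly.
5. Seven days after transduction, divide the number of cells positive for both reporter and NeuN by all NeuN-positive cells. Counting every nucleus would include glia.
6. Assess death in parallel wells with propidium iodide and Hoechst on days three and seven.

Dose is critical. At 10–30 U/mL, no detectable extra death is expected, whereas 100 U/mL can harm young cultures and 300 U/mL kills most cells.

The evidence is modest and covers treatment at 5–12 days in vitro, with less benefit as cultures age. Compare 0, 10 and 30 U/mL in sister wells, particularly with older cells. Because hyaluronan influences neurites and synapses, and preservation of fine morphology is untested, reduce or omit the enzyme if it changes the readout. Treat all experimental groups alike, and avoid digestion when perineuronal nets must remain intact.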